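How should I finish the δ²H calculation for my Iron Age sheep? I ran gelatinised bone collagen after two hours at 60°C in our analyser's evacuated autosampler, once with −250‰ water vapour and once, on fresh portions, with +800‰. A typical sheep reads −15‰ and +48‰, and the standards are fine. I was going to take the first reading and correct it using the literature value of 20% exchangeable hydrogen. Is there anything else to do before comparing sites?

That shortcut would put your typical sheep about 44‰ too high. It gives (−15 + 50) / 0.80, or about +44‰, because it removes far more light hydrogen than the collagen took up.

Your paired readings supply the real fraction. Taking the fractionation factor α as 1, f = (48 + 15) / 1050 = 0.06. The non-exchangeable value is then (δtotal − f × δwater) / (1 − f) = (−15 + 15) / 0.94 = 0‰. Repeat this for each sheep, and report your α.

Don't take 6% as a sign of a failed equilibration. Roughly 5–10% is ordinary for collagen treated online at your temperature and duration, and good standards leave no reason to chase leaks. Literature values of 17–25% are mainly from offline preparation, during which samples may regain moisture. They are a poor guide here, even with an allowance for gentler treatment.

The picture across labs is mixed, so rerun a few pairs to see that your fractions reproduce. Before adding anyone else's sites, find out how they equilibrated and whether they measured f.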